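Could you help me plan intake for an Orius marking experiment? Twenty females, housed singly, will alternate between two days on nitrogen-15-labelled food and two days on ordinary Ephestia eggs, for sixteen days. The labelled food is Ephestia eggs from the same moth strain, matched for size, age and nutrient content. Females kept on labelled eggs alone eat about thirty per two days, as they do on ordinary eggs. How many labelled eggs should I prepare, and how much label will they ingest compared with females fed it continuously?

You can scale intake directly by time on the labelled food. That shortcut misleads when a predator alternates between rich food and much poorer prey, because it can largely wait out the poor periods and may eat only a third of what the prey-only rate predicts. Your females receive equally good moth eggs in every period, so they have no poor spell to wait out.

1. Calculate expected consumption. Sixteen days contains eight periods, four of them labelled. Each female should eat about 4 × 30 = 120 labelled eggs.

2. Express this relative to continuous feeding. A female on labelled eggs throughout would eat about 240, so expect 50% of her label intake. The amount retained in the body will also depend on excretion and egg laying.

3. Prepare for the number offered. Sixty eggs per female per period provides a comfortable surplus, requiring 20 × 4 × 60 = 4,800 labelled eggs. Offer the same number in ordinary periods.

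4. Add reference groups. Females on ordinary eggs alone give the natural isotope background, and females on labelled eggs alone give the continuous comparison. Each of the latter needs another 480 labelled eggs.

5. Balance the order. Start ten alternating females on each food and record which is which, since the last meal may influence the final isotope reading.

6. Count at every change. Record emptied eggs and predator deaths, and remove all leftovers so that labelled food does not carry over. Keep a few dishes without predators to correct for eggs that collapse by themselves, allowing extra eggs for these.

7. Total the corrected counts for each female, accounting for days alive, and divide the alternating group's mean labelled intake by that of the continuous group. Report this measured ratio alongside your planning value of one half.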